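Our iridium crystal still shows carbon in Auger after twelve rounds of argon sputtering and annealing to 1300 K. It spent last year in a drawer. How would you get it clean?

Add oxygen treatment. Annealing in vacuum brings dissolved carbon to the surface and graphitizes it, so sputtering alone is slow.

After sputtering, heat to 1100 to 1200 K in about 1 × 10⁻⁷ mbar O₂ for 10 to 20 minutes. Pump out the oxygen, then flash to 1400 to 1500 K, if the mount allows, to remove what remains adsorbed. Expect five to ten cycles, continuing until CO production fades.

Check Auger promptly after a vacuum anneal, since background CO also gives a carbon signal, and look for graphene rings or moiré spots in LEED. If carbon persists, try an hour at 1 × 10⁻⁶ mbar, degas the holder and check that the Auger beam isn't catching the clips.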